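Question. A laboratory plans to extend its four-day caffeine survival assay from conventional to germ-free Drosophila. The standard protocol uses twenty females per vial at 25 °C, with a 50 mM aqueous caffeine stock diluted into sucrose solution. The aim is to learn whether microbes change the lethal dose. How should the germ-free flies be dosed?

Model answer. A dosing recipe is being transferred to animals deprived of their normal microbes. Cleaned organisms often succumb to exposures that ordinary ones withstand, so a previously harmless carrier can become a poison. DMSO at 2.5%, for example, can kill germ-free flies while sparing conventional ones, making the dissolved compound look more toxic than it is.

That error requires a potentially harmful carrier. This stock is made in water, which the flies drink anyway, and any extra sensitivity to caffeine itself is what the laboratory wants to measure.

Keep the standard recipe. Filter-sterilize the solutions, hold sucrose constant across doses, and run both groups together, each with its usual caffeine-free control.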